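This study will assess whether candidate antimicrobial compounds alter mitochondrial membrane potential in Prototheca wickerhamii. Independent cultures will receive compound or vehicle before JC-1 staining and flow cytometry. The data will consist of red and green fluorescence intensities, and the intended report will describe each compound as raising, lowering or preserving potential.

Interpretation will be conditional on identically stained CCCP controls, because this depolarizer can produce apparent hyperpolarization in this species. Evidence for that behavior is limited, so every run will check it. Using background-corrected signals, we will compute F = (red/green in sample)/(red/green in vehicle) per replicate. Conventional interpretation will provisionally apply only where CCCP gives F clearly below 1. With a flat, increased or missing control, shifts will indicate at most possible mitochondrial perturbation of undetermined direction. The scale will not be inverted. Directional claims will require a second, uncoupler-validated probe.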